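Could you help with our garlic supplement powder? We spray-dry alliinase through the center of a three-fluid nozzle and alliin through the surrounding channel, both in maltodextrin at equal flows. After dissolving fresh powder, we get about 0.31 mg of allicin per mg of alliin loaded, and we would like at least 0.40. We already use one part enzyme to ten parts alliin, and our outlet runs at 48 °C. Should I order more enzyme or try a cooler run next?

Before doing either, swap your feed lines so that alliin runs through the center and alliinase around it.

Alliinase keeps nearly all its activity in maltodextrin under such mild conditions. More likely, some alliin is being converted during drying, and the unstable allicin is then lost. Small molecules diffuse readily into the droplet's core, which dries last, and that is where your enzyme is waiting. Fed outside, the bulky enzyme should stay near the surface and solidify early. Your present arrangement can cost over a fifth of the yield, roughly the gap you describe. The diffusion account is an inference, so confirm the diagnosis as follows.

1. Dissolve some existing powder and add fresh alliinase. If allicin recovers, active enzyme was limiting after all. If it does not, the alliin is already gone, and buying enzyme will not help.
2. Run the swapped arrangement with 3% maltodextrin in both liquids, each at 2.5 mL/min. Set the inlet to 120 °C and keep the outlet at 50 °C or less. Once the enzyme is outside, tuning the flow ratio is unlikely to gain much.
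3. Keep alliin at 1–4% of the carrier mass and retain your 1:10 ratio unless the preparation is weak. Expect no benefit from ten times more enzyme, and about half the yield from ten times less.
4. Dry each ingredient separately and blend the powders at the same loadings. Dissolve the blend and both co-dried versions, allow an hour, and assay. Two alliin molecules make one allicin, so the ceiling is 0.46 mg per mg. Aim to equal the blend.
5. Seal the product promptly and keep it dry. Humid air can remove most of the yield within a week, and 10% leucine only buys a little time. If the swapped batch is also low and fresh enzyme does not restore it, look for moisture exposure.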